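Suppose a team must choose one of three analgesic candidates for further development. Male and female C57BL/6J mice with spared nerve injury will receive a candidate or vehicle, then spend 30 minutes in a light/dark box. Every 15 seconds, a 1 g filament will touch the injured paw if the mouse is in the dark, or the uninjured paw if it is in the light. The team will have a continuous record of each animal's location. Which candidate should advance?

The customary ranking uses total time in light, averaged over both sexes, and it can make a good candidate look weak. Under this protocol, vehicle males move progressively into the light, whereas females can show no detectable rise for a drug to reduce. Totals can conceal this difference. It is known for this strain 11 days after injury, so check for it before ranking anything.

Divide the session into six five-minute bins and plot each vehicle mouse's percent time in light by sex, noting starting values. Subtract the first bin from the last to obtain its shift. Expect about 15 percentage points in males. Where a sex's mean shift has a confidence interval wholly above zero, estimate each candidate's shift minus the vehicle shift, also with an interval. This is a serviceable comparison, although it is not a proven improvement in measuring aversion.

Include unstimulated injured mice, since habituation alone might produce a rise. Pooling requires that both sexes show avoidance against these controls, with similar starting preferences, shifts and drug responses.

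Otherwise, rank the candidates within each sex whose vehicle group rises. For a sex that does not, present the data and record all three drug effects as inconclusive.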